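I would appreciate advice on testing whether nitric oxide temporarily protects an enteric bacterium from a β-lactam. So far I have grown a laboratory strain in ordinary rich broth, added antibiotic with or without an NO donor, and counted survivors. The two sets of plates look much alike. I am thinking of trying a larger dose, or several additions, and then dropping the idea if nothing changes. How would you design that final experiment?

Keep your dose for now and change the medium. NO blocks terminal oxidases, but well-fed enteric cells seem able to sustain proton motive force by other routes, and killing appears to depend on that force. Even a large dose can therefore fail in broth yet protect most cells in minimal glucose.

1. Prepare exponential cultures in your broth and in minimal salts plus 0.4% glucose, and treat each in its own medium. Match density, shaking and doses. Avoid stationary cultures, which may scarcely be killed.

2. Split each into untreated, donor-only, antibiotic-only and combined arms. Divide final CFU by starting CFU to obtain S, then take log10(S combined / S antibiotic-only) as protection. Verify substantial killing by the antibiotic in each medium.

3. Run roughly 50 µM CCCP alone and with antibiotic. This uncoupler can protect even in broth, making it your positive control. Reduce CCCP or donor if either kills by itself. Bactericidal NO can enhance the drug's action and falls outside this design.

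4. About 15 minutes after adding donor, assay cells with 1 µM DiSC3(5). Supply amino acids in the buffer for broth cultures and glucose for minimal cultures. Fluorescence rises with depolarization. Include untreated and depolarized references for both, and compare how far the signal moves, since modest shifts may bring little protection.

5. Read the assays together. Report medium-dependent tolerance if both NO effects are larger in minimal medium. If only CCCP protects, it is time to investigate dose, donor decay and NO detoxification. If cells keep dying while strongly and persistently depolarized, this explanation probably does not fit your strain.

Specify the medium in whatever you conclude. Support comes from limited replication with imipenem in E. coli and Salmonella, with potential compared only in Salmonella, so repeat your comparison independently. Track growth too, because arrest and differing NO exposure remain possible explanations, and remember that the dye misses the pH gradient.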